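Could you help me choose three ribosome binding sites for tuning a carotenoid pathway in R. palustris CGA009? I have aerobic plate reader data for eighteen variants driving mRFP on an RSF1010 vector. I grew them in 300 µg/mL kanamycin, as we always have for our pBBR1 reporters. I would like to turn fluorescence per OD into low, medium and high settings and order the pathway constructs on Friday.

Hold the order, because your ranking may partly reflect plasmid loss. Kanamycin can maintain pBBR1-mRFP well yet leave RSF1010 below one copy per chromosome in growing cultures.

First, measure marker copies divided by chromosomal dxs copies by qPCR on mid-exponential total DNA. If that falls below one, remeasure the variants with a gentamicin marker at 300 µg/mL, the better default here. Confirm that the drug arrests wild type promptly and leaves no survivors after ten days on antibiotic-free plates. Then choose your sites, and recheck copy number in one actual pathway construct, since cargo also affects maintenance.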